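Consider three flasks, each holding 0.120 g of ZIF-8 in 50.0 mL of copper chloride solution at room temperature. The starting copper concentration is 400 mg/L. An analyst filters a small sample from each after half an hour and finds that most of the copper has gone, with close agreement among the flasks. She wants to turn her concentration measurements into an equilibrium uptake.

Calling this reading equilibrium could miss a later fall of roughly 20–25%. Conservation of copper gives C₀V = CₜV + mq, for initial and current concentrations C₀ and Cₜ, volume V and initial sorbent mass m. Hence uptake is q = (C₀ − Cₜ)V/m, and dq/dt = −(V/m)dCₜ/dt. Nothing forces that slope to stay positive, since transforming ZIF-8 can release copper even when present in excess. Equilibrium requires a slope that stays at zero. Therefore, sample frequently for two hours, then at 6 and 24 hours, and use successive late values that agree. Laboratories' findings conflict, so check for the rebound yourself.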